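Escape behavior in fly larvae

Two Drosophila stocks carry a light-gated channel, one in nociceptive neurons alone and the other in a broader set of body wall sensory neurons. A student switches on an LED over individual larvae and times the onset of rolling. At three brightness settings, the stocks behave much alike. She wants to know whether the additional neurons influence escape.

Changing brightness leaves another variable unexplored, which is how quickly the light arrives. Sudden onset synchronizes sensory firing and can conceal differences that emerge during gradual recruitment.

Keep the abrupt stimulus and add a linear ramp, I(t) = Imax × t/T. Try T = 15 s, adjusting Imax until the quicker stock responds early in the ramp, and then use identical settings for both. Aim for seven or more ramps per larva, counterbalanced with pulses and separated by at least two minutes. Stop the light when rolling begins.

Plot cumulative latencies for each waveform. Compare stocks on each larva's median ramp latency and its coefficient of variation, SD/mean. The latter reveals animals that roll promptly on one trial and late on another. Count failures and retain them as censored at the cutoff.

These settings are borrowed from limited work in mice and need piloting in flies. Check for habituation across trials, and run opsin-negative larvae to detect responses to light or warmth. Channel desensitization can also delay responses, so a difference does not establish a circuit mechanism.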